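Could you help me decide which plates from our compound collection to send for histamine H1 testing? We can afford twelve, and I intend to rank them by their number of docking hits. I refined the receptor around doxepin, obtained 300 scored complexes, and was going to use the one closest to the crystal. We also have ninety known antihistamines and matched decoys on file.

Choosing the closest match could cost you good plates, because pose fidelity doesn't reliably predict how the vacated pocket screens. A model with doxepin flipped may win, while yours may trail the crystal.

Shortlist about 25 complexes on combined docking and protein-quality scores alone. Cluster their interaction fingerprints and take the top member of every cluster, even clusters of one. Dock your antihistamines and decoys into those and the crystal, comparing early recovery by family. The evidence for this is limited, so verify the winner on withheld antihistamines, then rank plates with it.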